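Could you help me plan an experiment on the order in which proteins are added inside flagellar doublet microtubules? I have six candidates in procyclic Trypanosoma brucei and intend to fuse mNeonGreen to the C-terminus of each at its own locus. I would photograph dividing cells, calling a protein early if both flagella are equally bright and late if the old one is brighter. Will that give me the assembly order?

A quick ranking from those six lines could put a late protein in the early group. In these cells, two subunits of ponticuli, the bridges inside mature doublets, favour the old flagellum with N-terminal mNeonGreen, yet endogenous C-terminal tagging disrupts that preference. Equal brightness may therefore describe only your fusion.

Look through TrypTag first, then give each candidate a separate N-terminal line that keeps its native 3′ untranslated region. Stay with mNeonGreen throughout, because a slowly maturing fluorophore can make an early arrival seem late.

Choose cells with one nucleus and two kinetoplasts, where the posterior flagellum is the new one. For each flagellum, subtract background and divide the summed signal by its length. Plot the new-to-old ratio against new flagellum length. Values near one in both lines support entry during growth, while low values in both support late addition.

Either end can be the misleading one. Rank the candidates whose two lines agree, and leave the others unplaced until you have stained untagged cells with an antibody.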